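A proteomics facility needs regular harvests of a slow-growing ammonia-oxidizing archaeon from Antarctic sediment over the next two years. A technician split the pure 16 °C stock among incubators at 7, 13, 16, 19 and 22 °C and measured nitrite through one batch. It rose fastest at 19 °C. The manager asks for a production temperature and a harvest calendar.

A cold-adapted ammonia oxidizer can initially grow fastest at a temperature it cannot sustain.

**Can the calendar use the 19 °C rate?** It cannot yet, because successive harvests might take ever longer.

**Would one subculture settle it?** No, slowing can continue past passage two. Evidence is limited, so test this strain through at least three identical passages at 19 °C and both neighboring settings, with 16 °C as the control.

**Which temperature should production use?** Choose the fastest whose ln(nitrite) slope stays stable, and schedule from that rate. Allow about a year if cold rates are also needed.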